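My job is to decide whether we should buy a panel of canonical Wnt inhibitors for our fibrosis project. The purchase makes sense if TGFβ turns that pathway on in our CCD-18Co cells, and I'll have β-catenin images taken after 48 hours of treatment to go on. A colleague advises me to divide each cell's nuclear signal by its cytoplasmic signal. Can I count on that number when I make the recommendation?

Yes, for cancelling a proportional rise across the cell, though an activation call also needs a transcriptional readout. In CCD-18Co, TGFβ brightens nuclei without activating canonical transcription and slightly lowers the ratio, whereas activation by APC knockdown raises it. I'll calculate it from background-subtracted means. Since labs get different TGFβ results, I'll also check AXIN2 mRNA here, with CHIR-99021 controlling for transcription and APC knockdown for the ratio. If AXIN2 rises and TOP/FOP agrees, I'll recommend buying. If the controls work and neither ratio nor AXIN2 rises, I'll advise against it.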